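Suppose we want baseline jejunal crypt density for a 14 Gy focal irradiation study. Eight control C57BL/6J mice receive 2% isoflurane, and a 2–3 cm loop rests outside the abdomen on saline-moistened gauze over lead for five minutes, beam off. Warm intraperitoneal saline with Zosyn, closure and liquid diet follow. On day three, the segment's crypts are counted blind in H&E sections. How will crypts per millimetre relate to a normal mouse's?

Let's start with what moves this number. Crypts per millimetre falls if whole crypts disappear or if the wall stretches and spreads them apart. With the beam off, we have to ask whether surgery alone could do either.

Handling could bruise the loop or pinch its blood supply. However, mild ischaemia damages villus tips first, and destroying crypts takes severe or prolonged injury. Five minutes on moist gauze with the mesentery intact is far short of that, and three days allows superficial damage to repair. An accidentally twisted loop would be an exception, probably with obvious discoloration or necrosis.

We could also get wider spacing from oedema or postoperative distension, but after such brief surgery these should have largely settled by day three. Liquid diet and Zosyn may alter villus height or proliferation, but are unlikely to remove crypts in that time. Any spacing effect should be small beside the marked crypt loss expected after 14 Gy.

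We should therefore see essentially the same density as in a normal mouse, with a continuous row of intact crypts, provided we compare the same jejunal region with matching fixation and orientation. These shams are the right baseline, since they share the surgery and aftercare of the irradiated mice.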